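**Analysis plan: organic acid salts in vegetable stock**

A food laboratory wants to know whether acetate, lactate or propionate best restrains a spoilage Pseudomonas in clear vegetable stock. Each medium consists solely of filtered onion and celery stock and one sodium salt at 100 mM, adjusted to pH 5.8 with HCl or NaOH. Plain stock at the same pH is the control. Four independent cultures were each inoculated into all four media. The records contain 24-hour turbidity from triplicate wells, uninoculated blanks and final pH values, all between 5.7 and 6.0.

**Rationale.** Acid comparisons need repeating at several buffer concentrations when a strong buffer has been added to hold pH, since that buffer can alter an acid's effect without affecting the control. These media contain only the stock, the test salt and a little titrant. There is no added buffer to interact with the acids, and pH stayed close to its target. The standard comparison with plain stock will therefore be used.

**Step 1.** We will check the records for contaminated blanks, precipitates and readings beyond the reader's linear range. Every exclusion will be listed with its reason.

**Step 2.** We will subtract each medium's own blank and average the triplicate wells. This gives one value per culture and medium, making the independent culture the unit of replication.

**Step 3.** For each culture, we will calculate relative growth as corrected turbidity with the salt divided by corrected turbidity in plain stock. Values below one indicate inhibition.

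**Step 4.** We will fit the linear model `turbidity ~ treatment + culture`, with both terms categorical. Residual plots will be checked for outliers and unequal spread. If spread differs markedly, paired comparisons with Holm's correction will replace the pooled tests below.

**Step 5.** We will estimate all pairwise treatment differences with Tukey-adjusted 95% confidence intervals. A salt will be named most effective only if its turbidity is clearly below that of the control and both other salts. Otherwise, the leading candidates will be reported as unresolved.

**Step 6.** We will display every culture's relative growth alongside the treatment means, and tabulate starting and final pH.

**Scope.** Conclusions will apply to these salts at 100 mM, for this isolate in this stock over 24 hours. Low turbidity will be reported as restricted growth, since it does not establish that cells were killed.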